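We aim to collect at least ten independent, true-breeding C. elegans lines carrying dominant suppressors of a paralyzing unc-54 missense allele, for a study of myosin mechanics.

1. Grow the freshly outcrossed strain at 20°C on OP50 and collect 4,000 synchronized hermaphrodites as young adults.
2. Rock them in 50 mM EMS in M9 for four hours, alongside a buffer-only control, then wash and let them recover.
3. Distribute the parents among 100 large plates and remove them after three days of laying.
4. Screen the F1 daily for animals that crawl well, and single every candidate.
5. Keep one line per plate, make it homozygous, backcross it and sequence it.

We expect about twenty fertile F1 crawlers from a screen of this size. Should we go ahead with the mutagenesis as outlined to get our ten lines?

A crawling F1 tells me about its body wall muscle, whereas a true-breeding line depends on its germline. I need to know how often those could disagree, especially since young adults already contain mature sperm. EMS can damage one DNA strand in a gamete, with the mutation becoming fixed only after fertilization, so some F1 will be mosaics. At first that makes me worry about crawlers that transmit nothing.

Does anything in the plan prevent that? Muscle and germline share early ancestors, but they separate within the first four divisions, and an alkylated base can pass through several replications before it mispairs. A dominant suppressor may also restore movement without being present in every muscle cell. I therefore cannot take good crawling as evidence of inheritance. With only twenty candidates, losing much more than half would leave us short, and adult treatment makes that a real risk.

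The way to reduce it is to give the lesions time to become mutations before fertilization. Germ cells exposed around L2 will divide repeatedly in the parent, so their descendants should deliver fixed changes to the whole embryo. Late L4 leaves much less opportunity for that. The cost of going early is that one event may yield several crawling siblings, which does no harm when only one line is kept from each plate.

I would collect and treat the 4,000 parents as L2 larvae instead, then score the F2 of every singled crawler before investing in backcrosses.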